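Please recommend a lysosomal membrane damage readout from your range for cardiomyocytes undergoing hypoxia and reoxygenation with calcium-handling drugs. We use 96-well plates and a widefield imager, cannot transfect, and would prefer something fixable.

I don't have a product range, but I recommend immunostaining endogenous galectin-3 with LAMP1.

1. Use optical-bottom plates, including normoxic, drug-only and positive controls (start with 1 mM LLOMe for an hour).
2. Fix in 4% PFA for 15 minutes, then block and stain in 3% BSA with 0.1% saponin. A far-red secondary for galectin-3 limits autofluorescence.
3. Image at 40x and count LAMP1-associated puncta per cell, recording cell loss too.

Pilot the LLOMe control first, because cardiomyocytes can express little galectin-3. If staining is weak, measure release of preloaded, fixable 10 kDa dextran. Use that to confirm protective hits too, since drugs could alter marker recruitment without preventing leakage. Avoid relying on ALIX or CHMP4B, whose recruitment can depend on calcium, or LysoTracker, which follows pH. Galectin-8 catches smaller lesions, but can need local calcium signals for recruitment to macrophage phagosomes. That may not hold in cardiomyocytes, so if you add it, check it against galectin-3 under your drugs.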